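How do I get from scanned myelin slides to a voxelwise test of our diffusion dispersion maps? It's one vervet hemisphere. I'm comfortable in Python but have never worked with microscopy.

Use structure tensor analysis to measure fibre orientations on the slides, pool them within each MRI voxel, and compare dispersion in the section plane. Get one section working first.

1. Read tiles with OpenSlide at about 0.5 to 1 micron per pixel. Mask tears, folds and vessels in QuPath.

2. Run skimage.feature.structure_tensor, starting with 1 micron of presmoothing and a sigma of 5 to 10 microns, converted to pixels. Fibres follow the eigenvector with the smaller eigenvalue. Check this in the callosum.

3. Register a downsampled slide to the MRI with ANTsPy, affine then gently nonlinear, via blockface photographs if available. Use manual landmarks if that struggles.

4. Map voxel outlines back onto the original slide, which avoids warping angles, and build an orientation histogram for each. Also threshold the stain to get each voxel's myelin area fraction.

5. Project the diffusion model's fibre distribution into the section plane, excluding voxels with fibres tilted more than about 30 degrees out of it.

6. Compute the same statistic for both, such as circular variance of doubled angles, since 0 and 180 degrees are equivalent.

7. Report correlation and bias, overall and within tracts, bootstrapping by section because neighbouring voxels aren't independent.

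8. Regress MRI dispersion on slide dispersion and myelin area fraction together, and check that the dispersion slope survives. Dispersed white matter tends to have fewer myelinated axons, which also lowers anisotropy, so a simple correlation can partly reflect density.

Repeat at half and double the sigma, since smoothing lowers apparent dispersion.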